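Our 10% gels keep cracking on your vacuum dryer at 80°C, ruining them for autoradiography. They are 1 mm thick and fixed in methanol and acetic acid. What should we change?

The likeliest cause is losing vacuum before the gel is completely dry, either through a leak or by lifting the cover early. Allow about two hours at 80°C for a 1 mm gel, and don't peek. The cover over the gel should feel as hot as its surroundings, since a cool patch means water is still evaporating. Turn off the heat, let it cool under vacuum for 15 minutes, and lift the cover before stopping the pump.

If it still cracks, suspect weak or fluctuating suction. Empty and chill the trap, clean the gasket, check the hoses, and use a dedicated pump if you are on house vacuum. The cover should pull tight within seconds.

Strong methanol also shrinks gels and makes them brittle. After fixing, rinse in water and soak for 30 minutes in 3% glycerol. Don't go much higher, or the gel stays tacky. Lay it on two sheets of wet 3MM paper, roll out bubbles, trim any nicked edges and cover with plastic wrap. Remove the wrap before exposing 35S or 14C, as it blocks much of the signal.

Try these changes on a blank gel first, watching the gauge for dips. If the vacuum holds and it still cracks, use 60 to 65°C for about three hours, switch to 0.75 mm gels, or transfer to a membrane and expose that.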